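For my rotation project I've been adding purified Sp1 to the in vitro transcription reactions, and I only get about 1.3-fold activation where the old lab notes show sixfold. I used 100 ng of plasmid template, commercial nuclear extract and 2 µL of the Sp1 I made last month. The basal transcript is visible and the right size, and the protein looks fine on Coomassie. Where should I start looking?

Start by titrating Sp1, since 2 µL of your prep may contain a very different amount of active protein from the old one. Estimate its concentration against BSA on a gel, then try 0, 10, 30, 100 and 300 ng, keeping the storage buffer volume constant. Too much can suppress activation.

If that doesn't restore it, check these in order:

- Basal transcription may already be Sp1 driven, because HeLa and similar extracts contain plenty. If a template lacking GC boxes gives much less transcript, that is the likely explanation. Use Sp1-depleted extract, and check whether the old experiments used that or purified factors.
- Your Sp1 may be inactive despite looking fine on Coomassie. Test it in a gel shift with a GC-box probe. Its zinc fingers suffer from EDTA and oxidation, so if binding is poor, prepare it again with about 10 µM zinc and fresh DTT.
- The template conditions may differ. Confirm that you have the same plasmid, then try 25 and 50 ng, since lower basal transcription often reveals more activation.

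If any of the old Sp1 survives in the freezer, run it alongside yours. If it works, focus on your protein, and if neither does, look first at the extract.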